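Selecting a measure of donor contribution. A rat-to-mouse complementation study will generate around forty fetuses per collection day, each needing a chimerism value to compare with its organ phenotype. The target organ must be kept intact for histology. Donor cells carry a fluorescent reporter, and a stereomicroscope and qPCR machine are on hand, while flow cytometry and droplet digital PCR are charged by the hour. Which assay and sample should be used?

I would use qPCR on genomic DNA from a fixed piece of each fetus, such as the tail plus one hindlimb, provided the mutation spares them. It is cheap and quantitative, and samples can be frozen and run in batches. Photograph each fetus under the stereomicroscope first at fixed settings, but treat brightness only as a cross-check, since it varies with tissue depth and reporter silencing.

Rinse off maternal blood, clean instruments between fetuses, and avoid placenta and yolk sac, whose host-derived lineages dilute the signal. Run 10 to 20 ng of purified DNA in duplicate, with a rat-specific single-copy assay and a reference that amplifies both species equally. Calibrate against rat DNA mixed into mouse DNA at 0, 1, 5, 10, 25, 50 and 100%. With duplexed probes, forty fetuses, standards and a blank fill one 96-well plate. The same DNA serves for host genotyping with mouse-specific primers.

Rat contribution varies considerably between tissues, so treat the result as an index of overall chimerism, and also score reporter-positive cells in your organ sections. For kidney, tail alone is a reasonable proxy. Check that your sample tracks the organ in nonmutant littermates, because rescue itself enriches donor cells in the organ.

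Pay for flow cytometry when you need contribution by cell type, avoiding blood or fetal liver as a general proxy because haematopoietic contribution can be unrepresentative. Reserve droplet digital PCR for precise values below about 1%.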